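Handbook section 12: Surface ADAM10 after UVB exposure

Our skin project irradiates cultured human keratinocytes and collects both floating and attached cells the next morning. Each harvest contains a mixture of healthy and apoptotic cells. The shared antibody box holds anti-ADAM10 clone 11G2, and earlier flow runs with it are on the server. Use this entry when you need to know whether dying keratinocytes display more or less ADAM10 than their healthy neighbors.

Never base this comparison on 11G2 alone. Apoptotic T cells can appear nearly negative with it while their ADAM10-dependent shedding rises. The likely, though unproven, reason is that exposed phosphatidylserine brings the epitope too close to the membrane. Titration cannot fix that, and keratinocytes must be checked for the same behavior.

1. **Establish abundance by biotinylation.** This step matters most because it bypasses the epitope. Sort intact cells by annexin V binding and verify caspase status in aliquots. Label equal numbers of positive and negative cells with membrane-impermeant biotin on ice. Quench, lyse, collect on streptavidin and probe a denaturing blot for mature ADAM10.
2. **Control the pulldown.** A no-biotin sample reveals nonspecific capture, and a cytosolic protein reveals labeling inside leaky cells.
3. **Qualify a second flow reagent.** Check another extracellular antibody or an extracellular tag against the blot and knockout cells, because it might also be hidden.
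4. **Stain before fixing.** To restrict labeling to the surface, keep cells cold while adding fixable viability dye and each ADAM10 reagent in parallel tubes. Add annexin V with calcium, which it requires, leaving it out of one tube to detect interference. Then fix, permeabilize and stain active caspase-3.
5. **Compare ratios in dye-excluding cells.** For each reagent, R = (apoptotic signal − apoptotic background) / (live signal − live background). A far smaller 11G2 ratio supports masking, whereas similar declines support surface loss.
6. **Examine other explanations.** Maintain 10 µM GM6001 from 40 minutes before irradiation, since rescued staining suggests shedding. Image prelabeled ADAM10, since staining afterward cannot exclude internalization.
7. **Assess activity separately.** Compare substrate release with and without GI254023X. CD43 serves in T cells, but choose a substrate your keratinocytes express. Cleavage does not tell you how much enzyme is present.

Record older runs as "11G2 epitope accessibility," noting that they leave abundance undetermined.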